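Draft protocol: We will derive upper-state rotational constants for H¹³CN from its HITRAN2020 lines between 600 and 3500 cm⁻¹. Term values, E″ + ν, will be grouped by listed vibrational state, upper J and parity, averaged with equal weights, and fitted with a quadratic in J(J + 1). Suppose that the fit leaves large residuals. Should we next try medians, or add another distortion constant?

Comments: Both options accept group membership as given, although it comes from inherited annotations. When annotations are faulty, an average blends different quantities, and even a median fails once intruders dominate a group.

Here a line labelled one J too high contributes a term value roughly 3J cm⁻¹ too low for its group. An extra constant would bend the curve towards that error, and you might report a perturbation that doesn't exist.

The main hydrogen cyanide isotopologue in this release has wrong P/Q/R branches on some 40% of fully assigned lines, with positions, intensities and lower states intact. The cause is unknown, so for H¹³CN this is only a suspicion. Test it before changing the fit:

1. Pair lines with their parent list by exact lower state, wavenumber within 0.005 cm⁻¹ and intensity within twofold.
2. Count agreeing, differently labelled and unmatched lines. If mislabelling is negligible, keep your groups.
3. Otherwise, inspect raw records for parsing mistakes, then find which allowed, trusted upper level reproduces E″ + ν.
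4. Correct branch and parity, saving the originals, then regroup and refit.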